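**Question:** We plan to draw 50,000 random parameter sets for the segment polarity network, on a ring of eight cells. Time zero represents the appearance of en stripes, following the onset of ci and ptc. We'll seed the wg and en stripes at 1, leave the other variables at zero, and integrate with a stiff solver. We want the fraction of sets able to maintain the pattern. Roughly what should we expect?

**Best answer:** Your simulation begins without components that the real tissue has already made. Any model started that way goes through a spell of catching up. With one stable state, this is eventually forgotten. With several, whichever regulator arrives first can throw a switch that stays thrown.

In your case the race is between WG, which you supply at full strength, and CN, the en repressor, which has to be made from nothing by way of ci and CI. WG can activate en in the wrong cells before CN is there to object. Expect something like half a percent to succeed, or a few hundred sets, although this depends on your equations and sampling ranges. You would be understating the network's ability to maintain stripes, since about six times as many can succeed with the background in place.

So don't start ci, CI, CN, ptc and PTC at zero everywhere. For each parameter set, take their five equations in a single cell, fix EN and HH at zero, and solve for the steady state. Use a root finder with several guesses, because this subnetwork can oscillate and the end of an integration is unreliable. Give the solution to every cell outside the en stripe, including the wg cells, and keep those five species at zero in the en cells. Seed the stripes as planned, run both starts on the same 50,000 sets, and report both fractions.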